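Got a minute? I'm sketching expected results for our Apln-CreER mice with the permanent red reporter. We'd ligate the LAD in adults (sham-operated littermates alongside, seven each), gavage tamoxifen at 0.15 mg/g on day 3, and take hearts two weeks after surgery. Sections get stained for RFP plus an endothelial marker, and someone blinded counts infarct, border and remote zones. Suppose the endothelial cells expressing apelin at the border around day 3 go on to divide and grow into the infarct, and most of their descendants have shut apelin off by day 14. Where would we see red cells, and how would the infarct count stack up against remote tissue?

Tamoxifen marks cells expressing apelin for roughly a couple of days after gavage, and their descendants stay red even once apelin switches off. Could injury drive labelling without tamoxifen? CreER can leak a little, but it would have to rival induced recombination to reshape this pattern, and it would still mark apelin-expressing lineages. Quiescent adult endothelium expresses relatively little apelin, so background should be low.

You'd see red endothelial cells at the border and extending into the infarct, often in clusters, with only scattered ones in remote tissue and shams. The infarct count should be well above remote, most clearly when expressed as the fraction of endothelial cells that are red.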